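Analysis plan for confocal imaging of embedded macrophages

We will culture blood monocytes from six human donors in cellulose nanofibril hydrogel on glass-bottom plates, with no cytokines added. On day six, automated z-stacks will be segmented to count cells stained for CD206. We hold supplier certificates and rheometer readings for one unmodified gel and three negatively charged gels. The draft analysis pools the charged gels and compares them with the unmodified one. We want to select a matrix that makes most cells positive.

We will classify gels by their surface group and abandon the pooled comparison. Negative charge does not predict induction, so an average could conceal the useful material. Phosphate should turn roughly four cells in five positive, carboxylate about half as many, and sulfate little more than unmodified cellulose.

The lead candidate will be 0.5% phosphorylated wood nanofibrils at about 0.84 mmol/g phosphate, purchased if our set lacks it. After autoclaving, 19 parts gel will receive one part 10× PBS. Twenty parts of this will receive one part concentrated cells, leaving about 0.45% solids. Comparator gels will have similar substitution, with solids adjusted to match storage modulus at 37°C, since equal concentrations give unequal stiffness.

The primary contrast will be the within-donor difference in positive fraction between phosphate and each other surface. We will also report staining intensity and day-six viability, alongside unstimulated and M-CSF/IL-4 controls.

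These expectations rest on few donors and one phosphorylated material. We will therefore confirm that our lot approaches the cytokine control before adopting it.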